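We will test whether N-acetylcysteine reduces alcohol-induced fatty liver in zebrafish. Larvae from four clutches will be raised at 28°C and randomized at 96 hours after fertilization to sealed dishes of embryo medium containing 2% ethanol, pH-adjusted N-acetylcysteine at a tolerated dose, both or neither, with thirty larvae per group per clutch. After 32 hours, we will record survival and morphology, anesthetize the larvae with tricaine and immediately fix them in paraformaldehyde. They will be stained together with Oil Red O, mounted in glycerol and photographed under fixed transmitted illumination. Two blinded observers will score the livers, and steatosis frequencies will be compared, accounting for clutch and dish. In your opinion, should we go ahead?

The comparison that matters is ethanol alone against ethanol plus N-acetylcysteine, so I looked for anything besides protection that could separate those groups. Acidification by the drug could alter larval health, but you have adjusted the pH. Uneven evaporation could change the ethanol dose, but the dishes are sealed. Sealing does limit oxygen, and thiols consume some as they oxidize, although serious hypoxia seems unlikely with thirty larvae in an ordinary dish with headspace. Your drug-only group and morphology records should reveal substantial stress, including any peculiar to the combination.

Lipid supply is another possibility. These larvae still depend on yolk, so a treatment that delayed development or shrank the liver could reduce staining without protecting hepatocytes. However, exposure starts after the liver has formed and ends before starvation is likely to cause steatosis. Marked yolk retention, oedema or selective death would also show in the observations you already plan.

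The optics deserve a thought because ethanol can darken larvae by dispersing melanin and can enlarge the liver, both of which affect transmitted light. That would matter if you were measuring raw image darkness. Observers identifying red droplets within the liver are much less vulnerable, and both key groups receive ethanol. Staining together limits differences in dye strength, paraformaldehyde and glycerol leave neutral lipid in place, and brief tricaine exposure gives little time for fat stores to change.

I would go ahead as planned, and I am fairly confident that none of these risks warrants a change. A lower steatosis frequency with cotreatment, alongside comparable survival and development, would support the conclusion that N-acetylcysteine reduces alcohol-induced fatty liver in this model, while leaving the mechanism open.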